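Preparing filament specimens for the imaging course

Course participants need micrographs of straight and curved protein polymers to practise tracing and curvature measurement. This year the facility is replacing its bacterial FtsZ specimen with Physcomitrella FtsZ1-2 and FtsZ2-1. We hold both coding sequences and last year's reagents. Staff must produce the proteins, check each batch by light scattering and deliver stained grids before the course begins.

Make fresh alkaline buffers for the whole preparation. Both moss proteins aggregate at the pH 6.5–7.5 used for bacterial or Arabidopsis FtsZ, and extra KCl precipitates them. Stromal conditions are also a poor guide.

1. Remove the predicted transit peptides, 86 residues for FtsZ1-2 and 42 for FtsZ2-1, and add a cleavable N-terminal His₆-SUMO tag. Autoinduce at 22–25 °C. Shorter truncations with C-terminal His tags tend to purify poorly by standard methods.
2. Lyse and purify in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol to preserve solubility. Set the pH with KOH, since sodium is inhibitory.
3. Cleave the tag with 0.5 mM GDP present for stability.
4. Before dialysis or gel filtration, exchange aliquots into pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl. Centrifuge and choose whichever leaves more soluble protein, as each isoform's preference is unsettled.
5. Assemble 7.5 µM protein with 5 mM GTP at 25 °C in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. Monitor scattering at 350 nm. A lag is normal for single isoforms, and lowering pH or adding potassium to shorten it causes precipitation.
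6. After 5–10 minutes, adsorb the sample for 30 seconds, retaining the stabilizing glycerol. Wash the grid three times with water and stain with 2% uranyl acetate.
7. Prepare GTP-free grids too, because scattering alone cannot distinguish aggregates from polymers. Accept batches that show filaments only with GTP. Expect straight bundles from FtsZ1-2 and thinner, mostly curved filaments from FtsZ2-1.

These conditions rest on limited, qualitative solubility evidence and apply to tag-free protein, so pilot any other construct at small scale. Tell participants that assembly rates at pH 10 may not match those in chloroplasts.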